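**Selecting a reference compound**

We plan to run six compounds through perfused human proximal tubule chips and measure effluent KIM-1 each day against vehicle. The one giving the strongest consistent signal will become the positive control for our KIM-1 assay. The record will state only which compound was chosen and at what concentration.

Only a strong KIM-1 signal can win this screen, and the losers receive no safety verdict. Some compounds kill tubule cells without clearly raising the marker, so claiming no injury requires cell counts. Here, missed death cannot alter the choice.

1. Run replicate chips beside vehicle, because the control must respond reproducibly.
2. Collect effluent daily at matched flow, so that concentrations are comparable.
3. Divide each compound's KIM-1 by the same day's vehicle value, to allow for baseline release.
4. Adopt the compound with the largest consistent rise, using KIM-1 alone.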